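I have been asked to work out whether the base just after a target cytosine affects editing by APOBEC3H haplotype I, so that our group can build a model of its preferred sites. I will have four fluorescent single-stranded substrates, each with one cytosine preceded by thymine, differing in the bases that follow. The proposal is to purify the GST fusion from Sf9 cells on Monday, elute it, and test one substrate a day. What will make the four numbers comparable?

A preference model needs measurable editing, and the proposed eluate would hand me four blanks. Made in Sf9 cells, this fusion deaminates DNA on its glutathione beads and shows no detectable activity after coming off. I need to leave it bound. The daily schedule must go too, since bound activity drops with time at 4°C and Friday's substrate would look worse merely for being last.

On purification day, I'll wash the beads and bring them to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. I'll remix before each withdrawal so that every tube gets the same amount. Each substrate goes in at 100 nM for two hours. For a first pass, that means 2 µL of 1 µM DNA in 18 µL of slurry at 37°C.

Afterward come uracil DNA glycosylase, mild alkali and a denaturing gel. My score is the short product's intensity divided by the sum of product and uncut DNA. Every substrate also gets beads with the inactive E56A mutant, so I don't model a contaminant's preferences, and a uracil-containing strand will confirm cleavage. If reactions approach completion, I'll add earlier time points to separate them.

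Could I justify using eluate for easier pipetting? I would have to elute half a fresh batch, fix any poor recovery, match amounts on a stained gel and run both forms at once in the same reaction buffer. Product from the eluate would permit its use under those conditions. Product from beads alone would keep me on beads, and none from either would send me back to the buffer, preparation and detection.

I can't assume that the tethered fusion has full native activity, so I'll report relative editing by bead-bound enzyme. All four substrates will run together on Monday, from one fresh slurry.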